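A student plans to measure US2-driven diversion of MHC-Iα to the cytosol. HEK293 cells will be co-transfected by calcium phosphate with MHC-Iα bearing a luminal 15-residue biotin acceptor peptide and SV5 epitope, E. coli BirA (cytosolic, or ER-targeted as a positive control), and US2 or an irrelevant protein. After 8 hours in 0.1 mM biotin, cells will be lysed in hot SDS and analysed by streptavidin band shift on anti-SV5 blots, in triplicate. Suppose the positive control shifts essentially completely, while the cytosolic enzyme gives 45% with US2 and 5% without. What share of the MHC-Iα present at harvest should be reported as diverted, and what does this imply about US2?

The obvious reading is that 45% of the MHC-Iα present has exposed its luminal tag to the cytosol with US2. This would fail if BirA labelled ER-resident molecules after lysis, or if streptavidin shifted only some of the biotinylated protein. Hot SDS inactivates BirA immediately, and the 5% value without US2 shows that stray labelling is small. The essentially complete positive-control shift shows that the tag can be labelled and that streptavidin is sufficient. The reading therefore holds. Report about 45% diverted, against a 5% baseline, an increase of 40 percentage points or ninefold. US2 strongly promotes retro-translocation of MHC-Iα from the ER to the cytosol.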